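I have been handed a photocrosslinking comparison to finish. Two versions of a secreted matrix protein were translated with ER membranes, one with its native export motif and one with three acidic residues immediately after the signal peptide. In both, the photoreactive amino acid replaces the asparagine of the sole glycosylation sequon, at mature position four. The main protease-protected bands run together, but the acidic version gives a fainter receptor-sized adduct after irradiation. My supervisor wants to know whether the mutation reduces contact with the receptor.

Before comparing intensities, I need to know whether these proteins differ in anything besides the motif. Acidic residues between a cleavage site and a closely following sequon can prevent glycosylation even when cleavage is normal. The mutant then runs 2–3 kDa below wild type, which can acquire its glycan despite binding the receptor next to it. Other labs have had mixed results, so anyone using intact sequons should check their own mutant against glutamine-substituted standards and by glycosidase digestion.

In my constructs, though, the probe has replaced the acceptor asparagine. Neither can be glycosylated there, and there is no other site. They already share a glycan-free background, so extra glycosylation standards would tell me nothing. I can do the usual analysis.

1. I will translate both constructs with the same membrane batch and probe conditions, and split each reaction into irradiated and dark portions.
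2. I will treat separate aliquots with proteinase K and run them beside precursor made without membranes. This identifies the imported, cleaved protein, which should be smaller by about 0.11 kDa per signal peptide residue.
3. I will confirm that the adduct requires light and is recovered with an antibody against the receptor, but not with a control antibody.
4. Using unsaturated exposures, I will subtract background and divide each adduct signal by the protected, cleaved protein in the matching dark sample. This keeps poor translation or import from looking like poor binding.
5. I will divide the mutant's ratio by the ratio for the intact motif, and repeat with independent translations to see how much it varies.

If the decrease persists, I will report that the acidic substitution reduces receptor crosslinking at this position, consistent with weaker binding. The legend will state that both proteins lack the glycan.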